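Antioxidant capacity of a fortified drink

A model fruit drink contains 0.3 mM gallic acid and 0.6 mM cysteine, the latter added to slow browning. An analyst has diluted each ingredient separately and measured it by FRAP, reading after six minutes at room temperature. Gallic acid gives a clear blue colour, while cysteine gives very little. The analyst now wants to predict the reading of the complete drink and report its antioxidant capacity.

Expect about twice the sum of the separate readings. A thiol that barely responds alone in FRAP can, at twofold molar excess, double a phenol's signal, and with caffeic acid the factor can approach five. Allowing one or two extra electrons per thiol for recycling tends to predict too little. These factors rest on few compounds, so check your own mixture.

The excess is assay bias. Report total capacity by the copper-based CUPRAC assay, which is additive. For phenolics alone, add 2.5 moles of mercury(II) acetate per mole of thiol before the FRAP reagent. Mercury is highly toxic and requires hazardous-waste disposal.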